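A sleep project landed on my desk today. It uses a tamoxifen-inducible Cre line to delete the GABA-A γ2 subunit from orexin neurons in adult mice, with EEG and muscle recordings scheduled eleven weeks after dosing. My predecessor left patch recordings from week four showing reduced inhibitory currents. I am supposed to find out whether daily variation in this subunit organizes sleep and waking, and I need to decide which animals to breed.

Those recordings tell me nothing about how many cells will remain at week eleven. Adult γ2 deletion can produce overactive neurons at a month and dying ones by two to three months. That evidence is largely qualitative and comes from the paraventricular hypothalamus, so I must check here. Losing orexin neurons fragments wakefulness, which I could easily misread as a lost rhythm of inhibition.

I need extra mice at four, eight and twelve weeks for cleaved caspase-3 staining and neuron counts independent of the Cre reporter. Tamoxifen-treated Cre mice without the floxed allele will control for toxicity. I will also start EEG early, to see whether sleep changes before cells disappear.

For the rhythm question, I will breed in a Rosa26 lox-stop-lox γ2 allele, so that adult dosing swaps the native gene for a constant copy. I will confirm flat, near-normal protein at four times of day, inhibitory currents that persist equally by day and night, and survival through the final recording. Only then can sleep changes implicate the rhythm.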